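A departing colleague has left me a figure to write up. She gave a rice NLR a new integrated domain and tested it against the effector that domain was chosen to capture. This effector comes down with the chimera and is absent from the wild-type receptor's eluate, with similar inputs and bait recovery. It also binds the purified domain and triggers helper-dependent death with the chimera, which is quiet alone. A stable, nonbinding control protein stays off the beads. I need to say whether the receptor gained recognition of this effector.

Could the unchanged parts of the receptor explain this band? That concern arises after a swap when an effector already associates with the parent, as the original effector does. It can then keep coming down through the retained regions without activating anything, and a domain-deleted receptor is needed to make sense of the blot.

Here I am dealing with the newly targeted effector, and the wild-type lane is empty. The wild type contains all those retained regions, and both proteins were present, so the shared regions are not enough to bring this effector down. I have no reason to delay the figure for another construct.

I can read the co-IP in the ordinary way. Association appeared with the replacement domain, the control protein argues against stickiness, the purified proteins show direct binding, and cell death shows activation.

I will place the inputs and eluates next to the binding and leaf panels and write that the swap conferred recognition of the new effector. That answers the question I was given.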